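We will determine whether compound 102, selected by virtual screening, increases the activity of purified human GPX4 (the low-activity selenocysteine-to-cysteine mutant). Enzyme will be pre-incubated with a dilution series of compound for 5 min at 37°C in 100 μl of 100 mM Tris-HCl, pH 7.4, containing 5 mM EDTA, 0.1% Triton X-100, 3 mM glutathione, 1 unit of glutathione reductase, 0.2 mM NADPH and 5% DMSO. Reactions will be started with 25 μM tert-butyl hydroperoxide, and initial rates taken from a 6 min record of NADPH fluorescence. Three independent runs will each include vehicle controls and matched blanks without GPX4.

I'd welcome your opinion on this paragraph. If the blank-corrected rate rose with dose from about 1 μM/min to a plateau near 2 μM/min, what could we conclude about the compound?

In this coupled assay, GPX4 oxidises glutathione as it reduces peroxide, and glutathione reductase consumes one NADPH per peroxide reduced. The rate reports GPX4 provided the reductase keeps up. One unit in 100 μl is nominally about 10,000 μM/min of capacity, thousands of times the observed rate, so the reductase cannot plausibly explain either the rise or the plateau. Matched blanks remove any peroxide reduction or NADPH loss caused by the compound alone, and 25 μM peroxide is enough for an early slope at these rates.

You could therefore conclude that compound 102 produces a saturable, roughly twofold increase in the activity of the cysteine mutant of GPX4 toward tert-butyl hydroperoxide under these conditions.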